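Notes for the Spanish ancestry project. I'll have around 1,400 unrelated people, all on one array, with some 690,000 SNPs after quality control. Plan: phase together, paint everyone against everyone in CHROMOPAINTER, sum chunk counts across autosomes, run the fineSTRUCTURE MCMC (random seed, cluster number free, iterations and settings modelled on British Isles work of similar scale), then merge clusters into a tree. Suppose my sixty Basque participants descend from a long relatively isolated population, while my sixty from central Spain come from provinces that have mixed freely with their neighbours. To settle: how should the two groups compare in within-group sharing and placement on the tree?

Long isolation makes people more likely to find their closest haplotype matches within their own population, whereas free mixing spreads those matches across neighbours. Both groups share an array, phasing and donor panel, and each person has 59 possible donors from their own group, so the comparison is balanced.

One thing that does not cancel is chunk length. Isolation lengthens shared haplotypes, so counts can understate the amount of genome shared. Reversing the result would require that lengthening to outweigh the strong preference for Basque donors, which is unlikely in unrelated people.

The MCMC could also stick near its starting partition. With 1,400 people this can shuffle weakly separated clusters, but it is unlikely to hide or invent a drifted group of sixty typed at 690,000 SNPs. The chunk counts are computed beforehand and are unaffected, and a second seed would check the finer splits.

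The Basques should show clearly higher within-group sharing, forming a strong block in the coancestry matrix and a distinct branch, possibly with subclusters, that joins the rest late in merging. The central Spaniards should share little more with each other than with their neighbours and fall within a broad, mixed cluster. Branch position indicates distinctiveness and does not date a split.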